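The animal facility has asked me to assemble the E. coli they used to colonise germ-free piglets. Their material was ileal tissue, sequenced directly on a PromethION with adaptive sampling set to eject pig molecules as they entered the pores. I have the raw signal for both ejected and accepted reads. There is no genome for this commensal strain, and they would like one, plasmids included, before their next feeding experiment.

I should pick reads by their Dam 6-methyladenine as well as by their failure to match pig. Adaptive depletion is simply host subtraction done live, so it accepts whatever it cannot recognise, including pig repeats. Those can masquerade as plasmids and break up the real genome, and a second alignment won't catch them all. Dam marks belong to the bacterium alone here, and I can read them without knowing its genome.

The first task is fresh basecalling with a chemistry-matched 6mA model. I must carry the MM and ML tags through, as an ordinary FASTQ export loses them. Next comes mapping against the fullest pig assembly, mitochondria included. Pig reads become my background set, preferably long ones, because ejected fragments contain too few sites to test the filter fairly.

Every unmapped read gets scanned for Dam sites, about four per kilobase. A probability exceeding 0.8 means marked, one under 0.2 means unmarked, and the score is the marked share of those confident calls. I'm leaving Dcm alone, since it needs reference correction to be dependable.

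As an opening guess, I'll demand three calls with half or more marked. Plotting pig and unmapped scores together should expose a trough beneath the methylated peak, where I can cut while admitting almost no pig. Only then do I divide retained bases by expected genome length, thin any excess depth and assemble.

The result should have an uncomplicated graph and include dam, with every plasmid methylated and free of pig repeat hits. Tiny or site-poor plasmids may be filtered out, so I'll check the discards and request PCR before ruling any out.

This approach is thinly tested, and newer pores or better references may narrow its advantage. Parallel assemblies of all unmapped reads and a random sample matching my selection's size will tell me. I'll also confirm that the library was PCR-free, the strain is Dam-positive and no other Dam-positive species entered the isolator.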